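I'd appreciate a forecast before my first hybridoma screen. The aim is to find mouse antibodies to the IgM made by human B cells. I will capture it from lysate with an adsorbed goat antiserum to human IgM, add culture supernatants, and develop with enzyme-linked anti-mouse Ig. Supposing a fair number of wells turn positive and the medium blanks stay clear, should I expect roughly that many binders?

Reporting every positive as a binder would wrongly include clones that merely secrete IgM. In this assay they score positive across the board, even with adsorbed capture serum and conjugate, and medium blanks cannot expose them. Expect your positives to be a mixture of real binders and whatever IgM secretors the fusion yields.

Start by taking irrelevant mouse IgM and IgG through the entire procedure at supernatant-like levels, with and without lysate. If the IgM produces color, add a parallel screen using protein G-HRP. Its plates need F(ab')2 capture antibody, as protein G binds whole goat IgG.

Expect a shorter hit list from those plates. All IgM clones will drop out, even those that truly bind, and some IgGs may read weakly. For that reason, continue the anti-mouse Ig screen, which covers the subclasses better, and discard nothing just because the assays disagree.

Isotype the hits from both lists and repeat them with the lysate left out. Take the IgG clones that need lysate forward to specificity testing.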